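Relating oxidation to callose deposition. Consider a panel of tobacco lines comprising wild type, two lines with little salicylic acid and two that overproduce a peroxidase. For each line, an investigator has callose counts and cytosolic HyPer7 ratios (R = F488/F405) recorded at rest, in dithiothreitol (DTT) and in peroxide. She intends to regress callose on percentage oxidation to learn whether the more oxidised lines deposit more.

Each ratio arises from a balance between peroxide oxidising the sensor and the cell reducing it. DTT disturbs that balance, and in salicylic-acid-depleted or peroxidase-overexpressing leaves it can cause net oxidation, probably through reductive stress. Using each line's DTT value as zero can then shift particular lines leftwards, creating or erasing a slope.

Before fitting, compare 10 mM DTT with mock at three minutes in every line, and discard DTT values that are not lower. The reversal is known from one species at one dose, so this check decides. Test cytosolic ascorbate peroxidase (APX), without DTT, against an enzyme-free control. The single treatment that reproducibly lowers R most supplies Rmin. Obtain Rmax after three minutes in 10 mM peroxide without added APX, confirming saturation with a dose series.

Regress callose on 100 × (R − Rmin)/(Rmax − Rmin). If any line lacks a floor, use a declared wild-type-referenced scale for the whole panel, or ratios relative to wild-type mock if maxima differ. Distrust any slope that disappears when raw ratios replace the index.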